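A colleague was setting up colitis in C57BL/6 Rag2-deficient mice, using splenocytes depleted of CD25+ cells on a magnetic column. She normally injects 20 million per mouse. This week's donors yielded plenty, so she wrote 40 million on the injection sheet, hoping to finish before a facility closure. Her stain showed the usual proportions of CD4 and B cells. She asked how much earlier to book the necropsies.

She should return to 20 million, because doubling this inoculum can prevent colitis altogether. The proportions match, but conventional CD4 cells rise from about 3 million to 6 million. A pool that large, with B cells and the CD25−Foxp3+ cells that pass through the column, can rebuild regulatory T cells after transfer. She should multiply viable cells by the CD4+CD25− fraction and aim near 3 million. If she needs more, she should remove B cells or purify CD4 cells. The threshold rests on limited evidence, so any new dose needs a pilot beside her usual one, with histology around day 28.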